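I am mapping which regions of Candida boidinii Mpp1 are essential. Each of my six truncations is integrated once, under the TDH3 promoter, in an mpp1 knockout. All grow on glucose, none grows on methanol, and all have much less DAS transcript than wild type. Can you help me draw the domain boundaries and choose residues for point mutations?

Hold off on the map, because even full-length Mpp1 is not expected to support methanol growth from one TDH3-driven copy. That promoter delivers far less than the induced native one, so functional and dead truncations could look alike.

The most useful change is to rebuild all six, plus full-length MPP1, as verified single copies under the native promoter. Confirm that the full-length construct rescues and that each shortened protein accumulates.

If TDH3 is unavoidable, first test one to three full-length copies against the native-promoter rescue. Track MPP1, alcohol oxidase, DAS and FLD1 transcripts from before the shift, hourly to four hours, relative to ACT1 and the glucose-grown rescue. Monitor growth for several days and assay formaldehyde in the medium with Nash reagent. Even three copies are likely to leave growth sluggish and formaldehyde lingering, and extra copies cannot be trusted to reproduce the response to methanol concentration.

Call a region essential only when its removal fails under conditions where the intact protein works. Choose your point mutations from those regions.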